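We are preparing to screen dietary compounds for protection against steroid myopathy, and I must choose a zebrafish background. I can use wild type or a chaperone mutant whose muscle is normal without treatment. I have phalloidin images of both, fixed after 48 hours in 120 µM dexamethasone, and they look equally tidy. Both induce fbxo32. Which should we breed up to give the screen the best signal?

The natural move is to call the backgrounds equivalent, choose wild type and perhaps raise the dose. However, tidy fibers may still be fragile. Undisturbed larvae probably exert too little force to break their attachments, so your images cannot settle the choice.

Run both backgrounds again with dexamethasone or vehicle. Immediately before collection, bring their medium to 39 °C and let them swim for an hour, keeping parallel dishes unheated. Only then count deaths, anesthetize and fix. Score detached fibers blind in 20 or more larvae per condition over three independent runs.

Treat that hour as a first guess, because the evidence behind it is slim. You want modest injury in steroid-treated wild types and nearly none with vehicle. Breed the background that shows the wider reproducible gap between steroid and vehicle after heating.

Carry the same challenge into the screen, and monitor movement, since a sedating compound could masquerade as protective. Hits will show protection against detachment under heat, which could also reflect relief of direct protein stress.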